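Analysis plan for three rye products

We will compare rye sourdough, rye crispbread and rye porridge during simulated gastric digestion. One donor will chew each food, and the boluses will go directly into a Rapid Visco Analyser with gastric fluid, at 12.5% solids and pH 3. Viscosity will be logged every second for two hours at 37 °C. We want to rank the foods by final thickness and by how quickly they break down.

A ranking taken straight from a smooth cup could mistake the drag of an unmixed lump for digest viscosity. We will therefore retain the standard paddle and fit three vertical wall baffles, 1 × 1 × 50 mm and 120° apart, leaving about 1 mm of clearance so that boluses break against them. A pilot will check that nothing rides on the paddle. Final baselines will give comparative viscosities. Spikes, which probably mark fragments catching, will stay unsmoothed, and the time they cease will serve as a qualitative guide to disintegration speed.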